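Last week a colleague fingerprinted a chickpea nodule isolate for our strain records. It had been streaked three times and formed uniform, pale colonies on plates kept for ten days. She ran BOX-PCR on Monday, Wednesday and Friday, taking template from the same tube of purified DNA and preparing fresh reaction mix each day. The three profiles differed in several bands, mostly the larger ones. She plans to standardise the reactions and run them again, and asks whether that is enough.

Her plan is the right one. Conflicting fingerprints raise doubts about purity when they come from independently grown cultures. Two organisms that have stayed together through streaking can reach different proportions in each culture, so each extraction contains different DNA. That is when a colony should be dispersed with detergent and its descendants examined.

All three of her reactions used one DNA preparation. The organisms represented in that tube could not have changed between Monday and Friday, so the disagreement arose in template handling, amplification or electrophoresis. Her plates give no separate reason to suspect a companion.

She should check that the DNA is intact, mix it gently, and add equal amounts to replicate reactions made from one master mix. She should include a no-template control, use one thermocycler run, and compare the products on the same gel. If the DNA has degraded, she should extract it again. Once the technical replicates agree, she can finish the strain record in the usual way.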